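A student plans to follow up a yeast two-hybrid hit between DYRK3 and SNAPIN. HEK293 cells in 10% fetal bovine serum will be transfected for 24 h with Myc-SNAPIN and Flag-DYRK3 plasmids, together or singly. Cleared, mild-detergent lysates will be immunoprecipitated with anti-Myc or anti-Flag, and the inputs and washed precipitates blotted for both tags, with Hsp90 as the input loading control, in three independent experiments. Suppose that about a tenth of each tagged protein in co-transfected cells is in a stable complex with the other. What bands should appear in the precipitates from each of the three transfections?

Let's draw three lysates and split each between two antibodies. Each antibody captures its own tagged protein, and the other tag comes along only if attached. With a tenth of each protein in a stable complex, we expect the partner to survive mild lysis and washing, at roughly a tenth of the amount recovered by its own antibody, assuming similar capture efficiencies. That is normally easy to detect.

Could overexpression drive an association that the native proteins never form? It could, which limits what we claim about endogenous DYRK3 and SNAPIN. But we are given that the complex exists in these cells, so our predicted bands don't change. Could antibody chains hide them? Those run near 25 and 50 kDa, resolvable from Myc-SNAPIN at roughly 17 kDa and Flag-DYRK3 at roughly 70 kDa.

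So with Myc-SNAPIN alone, we see Myc-SNAPIN in the anti-Myc precipitate and neither protein in the anti-Flag precipitate. With Flag-DYRK3 alone, we see Flag-DYRK3 in the anti-Flag precipitate and neither in the anti-Myc precipitate. With both plasmids, anti-Myc gives strong Myc-SNAPIN plus weaker Flag-DYRK3, and anti-Flag gives strong Flag-DYRK3 plus weaker Myc-SNAPIN, judging each band against its own input.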